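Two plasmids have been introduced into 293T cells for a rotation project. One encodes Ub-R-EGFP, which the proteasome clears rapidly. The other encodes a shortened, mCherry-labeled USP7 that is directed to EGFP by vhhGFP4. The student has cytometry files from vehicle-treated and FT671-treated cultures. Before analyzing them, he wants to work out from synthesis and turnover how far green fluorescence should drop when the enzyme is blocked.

At steady state, fluorescence is proportional to s/[d + k(1 − p)(1 − q)], with synthesis s, dilution d and degradation k. In this simple model, p and q are the fractions of degradation prevented by binding and catalysis. Inhibition removes only q. Tight tethering pushes p toward one, so fluorescence stays near s/d however potent the drug is.

He must therefore lower p. The vhhGFP4 substitution R35Q does so while preserving useful recruitment. He should verify that a catalytically dead fusion becomes much dimmer than the active one at matched mCherry, because nanobody alone underestimates p.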